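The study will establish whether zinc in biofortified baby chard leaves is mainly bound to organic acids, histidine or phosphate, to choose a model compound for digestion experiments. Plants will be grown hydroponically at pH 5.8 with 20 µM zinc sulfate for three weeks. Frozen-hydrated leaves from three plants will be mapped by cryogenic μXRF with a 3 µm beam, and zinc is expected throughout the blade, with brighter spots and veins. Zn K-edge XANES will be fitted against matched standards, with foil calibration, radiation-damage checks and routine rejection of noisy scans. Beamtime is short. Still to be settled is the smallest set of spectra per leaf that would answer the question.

The choice of model compound depends on the form that holds most of the leaf's zinc, so the spectra must represent each pool in proportion to its mass. A few 3 µm points on spots and veins would give clean data quickly, but brightness measures local abundance. As an illustration, spots ten times brighter than their surroundings and covering 2% of the blade would hold only about 17% of its zinc. Phosphate deposits could therefore dominate the spectra while dilute vacuolar organic acid complexes dominate the leaf. Rejecting noisy scans would deepen that bias by removing the faint tissue.

Speciation could also change between harvest and measurement. Thawing would let vacuolar zinc meet phosphate from other compartments, and drying could precipitate it with chard's abundant oxalate, but intact, frozen-hydrated leaves avoid both. Ligand damage during long exposures is covered by the planned checks, and Zn(II) is not readily photoreduced. Shifts in binding as leaves mature matter little, since three weeks approximates the age at which baby chard is eaten.

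Spectral similarity sets a further limit. XANES separates citrate from malate poorly, but the question concerns broader classes. Largely octahedral carboxylate complexes, tetrahedral phosphate and histidine complexes should differ enough against matched standards to reveal a dominant class, although minor fractions will remain uncertain.

Representative sampling is thus the issue that remains. Weighting many points by the maps could address it, at considerable cost in beamtime. A broad beam performs that weighting directly, because zinc fluorescence escapes a thin leaf with modest attenuation, and it also spreads the dose.

The plan is one area-averaged spectrum per leaf, three in total, collected with the beam widened or swept across blade and veins in their natural proportions. Repeat scans will be summed until fitting is stable, with none discarded merely for weak signal. This is likely to identify the main ligand class if one clearly predominates.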